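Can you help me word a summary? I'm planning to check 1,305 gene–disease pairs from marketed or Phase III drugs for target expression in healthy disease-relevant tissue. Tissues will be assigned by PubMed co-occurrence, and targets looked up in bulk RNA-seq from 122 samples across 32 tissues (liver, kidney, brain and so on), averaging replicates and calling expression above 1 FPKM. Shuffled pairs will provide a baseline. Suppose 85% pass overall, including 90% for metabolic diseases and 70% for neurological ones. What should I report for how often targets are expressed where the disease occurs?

Consider a target transcript in a midbrain dopamine neuron. In life it may be abundant exactly where Parkinson's disease occurs. Once the blood supply stops, it waits for collection and slowly degrades, although moderate decay shared with other transcripts largely normalises out. Dissection matters more, because if the piece labelled brain is cortex, that neuron never enters the tube. If it is included, homogenisation mixes its RNA with that of all its neighbours. As a rough illustration, 30 FPKM in cells supplying 1% of the RNA becomes 0.3 FPKM and is scored absent. A hepatocyte transcript suffers little such dilution, since hepatocytes supply most liver RNA.

With about four samples per tissue, the brain's regions cannot be well covered, and many neurological drugs act on receptors and transporters concentrated in particular nuclei, the spinal cord or sensory ganglia. Closing the whole gap would require two thirds of the neurological failures to be such misses. That is uncertain, but a substantial share is plausible, and shuffling cannot recover them. The overall figure is less sensitive: if neurological pairs were roughly 15% of the total, raising them to 90% would add three points.

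Conversely, a transcript can pass without any special connection to the disease, since roughly half or more of protein-coding genes exceed 1 FPKM in a typical tissue. The shuffled rate addresses this and belongs beside the headline.

The result should therefore be reported as detection in an assigned healthy tissue. Suitable wording is: "In 85% of 1,305 gene–disease pairs, the target was detected above 1 FPKM in bulk RNA from healthy tissue linked to the disease by literature co-occurrence, versus X% of shuffled pairs. Rates were 90% for metabolic and 70% for neurological diseases. The neurological rate probably underestimates localised expression and does not show that these targets are less often present at the disease site." Checking the failures against regional or single-cell data would establish how much of the gap is real.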